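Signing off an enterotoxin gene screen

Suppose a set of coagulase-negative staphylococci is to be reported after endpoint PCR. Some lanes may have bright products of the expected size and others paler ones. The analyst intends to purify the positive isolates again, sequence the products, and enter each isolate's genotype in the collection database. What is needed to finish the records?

The telling detail is a band paler than the carrier control's. Such bands can come from template thousands or even millions of times scarcer than in a carrier. They still sequence correctly, and five single-colony passages do not always clear the trace, so the intended checks overcall carriage.

To diagnose the problem, re-extract a few positives. Quantify the target and single-copy tufA by qPCR, with duplicate 100 ng reactions, alongside a verified carrier. Add a noncarrier, an extraction blank and a no-template control. If any of these gives target signal, decontaminate and start again.

Where tufA behaves normally, work out how far the target Ct lies from the tufA Ct. A gap similar to or smaller than the carrier's confirms carriage. A gap about ten or more cycles larger, or an absent target, marks a noncarrier. For results between these, test several separate colonies.

Enter an isolate as a carrier when it passes this comparison or its genome sequence contains the gene. Enter the other bands as "PCR signal only".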